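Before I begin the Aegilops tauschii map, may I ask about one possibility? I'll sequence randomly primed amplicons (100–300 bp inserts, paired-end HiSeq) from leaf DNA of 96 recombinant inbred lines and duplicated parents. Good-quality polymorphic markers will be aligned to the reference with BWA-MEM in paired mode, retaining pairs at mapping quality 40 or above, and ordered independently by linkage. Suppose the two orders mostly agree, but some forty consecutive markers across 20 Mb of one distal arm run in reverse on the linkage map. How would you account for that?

Each marker gets its physical position from alignment and its genetic position from segregation, so either route could introduce a reversal. In such a repetitive genome, I would first ask whether the two short reads might land at different sites. However, BWA-MEM places mates jointly, reads from 100–300 bp inserts often overlap, and a mapping quality of 40 removes most ambiguous placements. The few remaining errors would give scattered outliers. To explain your pattern, some forty markers would have to be misplaced into one interval in neatly reversed order, which is implausible.

The linkage order could also be weakly supported, particularly if the block sits at the very end of the map with only one flank to anchor it. But distal Ae. tauschii arms recombine freely. At a rough 0.5–1 cM per Mb, 20 Mb would give around 20–40 crossovers among 96 inbred lines. Some neighbours will be tied, but that should establish the block's direction, and you can confirm it by comparing the crossovers required in each orientation.

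That recombination also helps with interpretation. An inversion between your two parents would suppress recoverable crossovers in the F1, collapsing the markers into a cluster. A resolved, reversed order instead implies that the parents share an orientation opposite to that of the assembly.

I would therefore read this as a real disagreement with the reference, most likely a segment assembled or anchored backwards. The alternative is a true inversion in the reference accession relative to both parents, which is essentially excluded if that accession is itself a parent. Check whether the two boundaries coincide with scaffold joins or gaps, then examine long reads, an optical map or Hi-C from the reference accession. Unsupported joins would indicate misassembly, while continuous support across both would indicate a real inversion. Keep the linkage order for your map.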